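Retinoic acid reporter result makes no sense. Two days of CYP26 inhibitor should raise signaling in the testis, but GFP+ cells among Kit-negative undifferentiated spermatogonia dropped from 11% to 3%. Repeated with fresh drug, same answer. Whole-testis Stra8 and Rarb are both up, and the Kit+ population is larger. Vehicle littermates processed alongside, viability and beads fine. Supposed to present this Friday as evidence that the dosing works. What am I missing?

Your dosing is probably working, and the Kit-negative gate is hiding it. Retinoic acid makes undifferentiated spermatogonia turn on Kit, so responders leave your gate, and those remaining are enriched for cells that respond poorly. The larger Kit+ population and higher Stra8 and Rarb both fit.

Before Friday, I'd do the following:

- Regate on all spermatogonia and plot GFP against Kit. You should find more GFP+ Kit+ cells in treated mice. Check that an upstream gate on an undifferentiated marker isn't discarding them.
- Use your beads, if they're counting beads, to calculate cells per testis. Expect fewer Kit-negative GFP+ cells, more Kit+ GFP+ cells and fairly stable Kit-negative GFP-negative numbers.
- If you have fixed tissue, stain for STRA8 and KIT. STRA8-positive spermatogonia in more tubules, beyond the usual peak at stages VII to VIII, would support premature differentiation.

If GFP isn't up in Kit+ cells either, the reporter may have peaked earlier or may read poorly in those cells. Next time, harvest at 12 to 24 hours and include a retinoic acid-injected mouse as a positive control. Measuring testis retinoic acid by LC-MS is the direct fallback.

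For the talk, lead with Stra8 and Rarb, then show the Kit shift and the regated plot. You can fairly describe the data as consistent with increased retinoic acid signaling driving differentiation.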